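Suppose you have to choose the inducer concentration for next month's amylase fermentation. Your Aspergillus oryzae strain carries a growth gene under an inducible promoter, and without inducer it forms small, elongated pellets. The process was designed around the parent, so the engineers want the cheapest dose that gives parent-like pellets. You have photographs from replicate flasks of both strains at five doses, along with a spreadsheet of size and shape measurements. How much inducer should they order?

Think about how those outlines grew. Evenly stunted hyphae make a smooth pellet. With some inducer, normal hyphae may return in tufts, so the pellet becomes rounder but shaggier. Aspect ratio falls, and so does solidity, the fraction of the convex hull that the pellet fills.

You might want to base the order on morphology number. But that is roughly (solidity/aspect ratio)^1.5. Take a tenth off both and it stays put. You could dismiss a working dose and buy far too much inducer, or none.

So plot each measurement against dose, with flasks as replicates. Rank doses by their gaps from the equally dosed parent in diameter, aspect ratio and the percentage of fungal area in pellets. Where solidity drifts away from the parent, get out the microscope. Are you seeing healthy tufts, damage or a badly traced edge? The tuft explanation rests on limited visual evidence, so you must look. Count solidity only if it follows recovery.

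Then cost the lowest dose whose gaps the process can tolerate, and tell the engineers which defects remain.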